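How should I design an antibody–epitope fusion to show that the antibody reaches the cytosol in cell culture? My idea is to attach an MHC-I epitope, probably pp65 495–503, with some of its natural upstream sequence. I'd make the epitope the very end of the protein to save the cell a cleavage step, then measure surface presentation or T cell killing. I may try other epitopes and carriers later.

An antibody-fused epitope with a native upstream flank and nothing after its last residue can load surface MHC-I without ever going inside. Your design would therefore give a signal that cannot prove delivery by itself, even if some delivery occurs. With pp65 480–503, you get staining at 4 °C, and you get killing without the receptor or without endosomal escape.

**Use pp65 480–516.** Those 13 additional native residues shut off outside loading, so presentation requires delivery and processing, and killing stays comparable to what free minimal peptide gives. The species that loads from outside could be the full protein or a fragment of it. That is undecided, and the fix doesn't depend on the answer.

Resist making it smaller. A tail below about seven residues yields no display even at 37 °C, and killing is strongest at around 13–16. Putting the minimal epitope directly on the linker loses the real signal along with the background. Keep the 15 upstream residues, though that number hasn't been shown to be ideal.

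All this is established for that HLA-A*02:01 epitope on the C-terminus of an IgG heavy chain. When you switch epitope, allele or carrier, begin with a 13-residue native tail and do the following:

1. Expose HLA-matched cells to fusion, carrier alone or minimal peptide, each at 4 µM, for 3 hours at 4 °C. Stain for peptide–MHC without warming them.
2. Troubleshoot if the minimal peptide is negative.
3. Revise the tail if the fusion stains more brightly than the carrier.
4. Otherwise, test the fusion against an escape-deficient version at 37 °C, using your intended dose and readout. A clean stain is insufficient because T cells can be more sensitive.
5. If both are positive, redesign. If both are negative, look into delivery and processing. If the fusion alone is positive, use it for your experiments.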